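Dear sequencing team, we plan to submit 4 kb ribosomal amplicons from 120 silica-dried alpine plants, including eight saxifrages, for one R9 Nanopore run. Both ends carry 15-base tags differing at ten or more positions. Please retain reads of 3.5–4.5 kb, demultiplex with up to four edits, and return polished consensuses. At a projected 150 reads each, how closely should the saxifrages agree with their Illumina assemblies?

Dear colleague, the answer depends on how those reads earn their place, because your request treats the designed distance between labels as protection against heavy reading noise. That protection is conditional. A label can suffer more damage than was budgeted, insertions and deletions can shorten the distance to another, and an approximate search can settle on neighbouring text. An apparently deep sample then contains several sources.

In your pool, that means other alpine genera contributing to a saxifrage consensus. Our rough forecast is 80 disagreements per 4 kb on average, about ten times what two edits gives. Foreign reads are the probable reason. The penalty may vary with the plants and the pipeline, and not every specimen need suffer, but you could easily blame the platform for an avoidable loss.

We recommend requiring both tags within two edits, for an expected error near 0.2%. Your 150 reads may then shrink to about 50. That average clears the minimum of 30, but weaker products will not, so please allow two or three times the sequencing to reach 100 or more. For specimens under 30 we would try three edits, and rerun any still short.

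We would also screen each bin for mixed taxa, and compare repeated subsamples of your deepest saxifrages with their Illumina assemblies. If agreement is still improving at 100 reads, we should raise the target.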